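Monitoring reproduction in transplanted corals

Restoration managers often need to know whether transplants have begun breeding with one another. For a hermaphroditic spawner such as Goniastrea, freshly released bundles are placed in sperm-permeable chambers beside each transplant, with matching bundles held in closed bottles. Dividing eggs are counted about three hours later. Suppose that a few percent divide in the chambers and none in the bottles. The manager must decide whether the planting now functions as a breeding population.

These counts cannot demonstrate interbreeding. Where a coral can self, its own sperm may account for every embryo despite negative bottles. Limited evidence suggests that selfing can begin hours late, so count again at six hours. To establish the sperm source, genotype larvae and adults, treating the mother as a possible father. Outcrossed larvae carry non-maternal alleles beyond those expected from genotyping error. Outcrossed fertilisation equals total fertilisation multiplied by the fraction of such larvae. Without genotypes, the total is only a ceiling, and the true value may be zero.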